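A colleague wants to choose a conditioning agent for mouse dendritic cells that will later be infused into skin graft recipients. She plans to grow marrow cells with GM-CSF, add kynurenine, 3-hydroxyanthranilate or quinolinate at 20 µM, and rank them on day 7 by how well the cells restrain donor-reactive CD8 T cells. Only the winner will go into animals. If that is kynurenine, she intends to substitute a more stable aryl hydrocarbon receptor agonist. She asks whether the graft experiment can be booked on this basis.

Ranking compounds at one endpoint is routine, but it can penalize any compound the cells must process first. These three lie along a single pathway, so the ranking may partly reflect how far each has to travel.

In mouse M2 macrophages grown with GM-CSF, quinolinate raises CD206 and T-cell suppression by days 6–7. Kynurenine does little then, but produces weaker versions of both effects by days 9–10. Inhibiting kynurenine 3-monooxygenase (KMO) blunts that response, deleting kynureninase removes it, and quinolinate bypasses both blocks. My own view is that quinolinate does the work, though I would not dismiss 3-hydroxyanthranilate. Dendritic cells might handle the pathway quite differently, so I recommend the following.

First, set up vehicle and all three metabolites side by side, with enough wells for days 7 and 10. The second harvest matters most, since without it kynurenine could be discarded wrongly.

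Second, measure kynurenine and quinolinate in the medium over time. If quinolinate is only starting to accumulate near the end, try a further harvest.

Third, wash the cells at each harvest and measure suppression directly, starting at five T cells per conditioned cell. Do not substitute regulatory T-cell differentiation, which added quinolinate does not change.

Fourth, repeat the vehicle, kynurenine and quinolinate arms with the KMO inhibitor UPF648, or with kynureninase-knockout marrow. At the late harvest, check viability and confirm that the block lowers quinolinate in kynurenine-treated medium.

Finally, compare each arm with its matching vehicle. If kynurenine loses activity and quinolinate keeps it, conversion is required, and there is no basis for assuming a receptor agonist would be equivalent. If kynurenine's effect survives the verified block, receptor testing is justified.

She should book the grafts after choosing both the agent and the conditioning time from these results, and leave the agonist out for now.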